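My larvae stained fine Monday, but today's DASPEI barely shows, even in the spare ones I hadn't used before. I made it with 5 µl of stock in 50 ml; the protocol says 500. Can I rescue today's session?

Yes, very likely. Using 5 µl instead of 500 made the solution 100 times too dilute, which explains why the spare larvae were faint too.

- Make a fresh 50 ml with 500 µl of stock, or add the missing 495 µl if today's bath is clean and has been kept dark.
- Restain a couple of larvae for the normal time, rinse as usual and check them at Monday's settings. If they're bright, do the rest.
- Reuse the same larvae once they've recovered from any anaesthetic. The weak first stain won't affect counts, but note it if you're measuring intensity.

If the test pair is still dim, check the filter set and shutter, then try a fresh stock aliquot.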